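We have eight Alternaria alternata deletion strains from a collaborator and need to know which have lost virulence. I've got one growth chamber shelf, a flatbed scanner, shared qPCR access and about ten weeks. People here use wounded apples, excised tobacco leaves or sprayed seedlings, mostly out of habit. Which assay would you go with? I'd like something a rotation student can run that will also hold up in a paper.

I'd use excised tobacco leaves, provided the parent infects them well. They're easy to handle, need little space and scan nicely, and every mutant can be compared with the parent on the same leaf. Alternaria isolates differ in host range, so spend the first two weeks testing the parent, with apples alongside. Arrange a supply of mature plants now, because sowing would consume most of your time.

Put 10 µL drops at about 100,000 conidia per mL on unwounded leaves of matched age, with mutant and parent on opposite halves. Keep them in humid boxes at 25 °C and scan at around five days. Use eight leaves per mutant from different plants, include mock drops, and measure lesion area blind in ImageJ. Run three independent experiments, analysing with leaf and experiment as blocks.

Check growth and sporulation on plates first, since a sick strain will also make small lesions. If some barely sporulate, use mycelial plugs for all. Freeze equal-sized discs around the lesions so you can confirm hits by qPCR of fungal relative to plant DNA, and request complemented strains or independent deletions now, as reviewers will expect them.

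Choose wounded apples if the parent is a fruit isolate or infects tobacco poorly, accepting that wounding hides penetration defects. Save sprayed seedlings for confirming the best one or two hits.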